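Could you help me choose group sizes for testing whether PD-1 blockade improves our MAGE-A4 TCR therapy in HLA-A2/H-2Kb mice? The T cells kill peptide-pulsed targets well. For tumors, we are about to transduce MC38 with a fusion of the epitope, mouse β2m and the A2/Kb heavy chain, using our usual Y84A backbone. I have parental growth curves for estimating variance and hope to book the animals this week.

Establish recognition before sizing groups. A2/Kb single-chain trimers containing mouse β2m and Y84A, or a disulfide trap, can be invisible to a working TCR, and extra mice cannot fix that. Rebuild with human β2m, tyrosine restored at position 84, and H74L. Support for this combination is narrow, and the decisive change is unidentified, so require killing and cytokine release above an irrelevant-epitope trimer, with pulsed targets as your positive control. Then compare engineered and parental growth in your mice, and calculate group sizes from the validated line's variance.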